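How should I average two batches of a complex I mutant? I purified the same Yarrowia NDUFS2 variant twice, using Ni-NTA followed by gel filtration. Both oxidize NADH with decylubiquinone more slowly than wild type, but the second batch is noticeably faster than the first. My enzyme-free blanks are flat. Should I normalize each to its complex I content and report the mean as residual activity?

**Best answer:** Hold off, because both batches might be inactive. The alternative dehydrogenase NDH2 can come through those columns in varying amounts, giving piericidin-insensitive NADH oxidation that your blanks cannot detect. Reassay with 200 µM deamino-NADH, which is essentially specific for complex I, with and without 1 µM piericidin A. Treat wild type identically. If the mutant's rate is unchanged by inhibitor and matches inhibited wild type, report no detectable activity. Normalize only rates clearly above that floor, since dividing background by low enzyme content makes it look like catalysis.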